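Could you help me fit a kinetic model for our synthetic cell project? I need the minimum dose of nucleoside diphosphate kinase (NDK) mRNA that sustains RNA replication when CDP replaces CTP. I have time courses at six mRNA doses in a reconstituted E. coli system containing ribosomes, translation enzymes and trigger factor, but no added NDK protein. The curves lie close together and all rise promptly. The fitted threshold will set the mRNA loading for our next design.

Most people would fit a baseline and subtract it. However, host NDK may already be supplying enough CTP to hide the dose response, which subtraction cannot recover. First remove trigger factor, an optional chaperone whose NDK activity can withstand harsh repurification. Then take the other tagged proteins through two stringent affinity steps and wash the ribosomes in salt plus detergent. Collect fresh curves, including zero mRNA, and remeasure translation yield, since cleaning can lower it and shift your threshold. Support for this approach is narrow, so confirm that background actually falls.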